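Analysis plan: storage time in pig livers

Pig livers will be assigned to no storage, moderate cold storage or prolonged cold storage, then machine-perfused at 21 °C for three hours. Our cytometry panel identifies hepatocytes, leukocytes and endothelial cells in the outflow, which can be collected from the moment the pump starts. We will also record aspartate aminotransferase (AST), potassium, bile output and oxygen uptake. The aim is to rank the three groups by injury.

Take the primary sample from the mixed reservoir after the full three hours of recirculation, before any fresh flush. The first effluent will be diverted and analyzed separately. Severely injured livers can yield few intact hepatocytes at first and many later, so that early fraction could make prolonged storage look safer than moderate storage.

Volumes, duration and pressure limits will be identical across groups, and cells will be concentrated and stained within an hour. The endpoint is 100 × hepatocytes / all whole nucleated cells. Absolute counts will accompany it, because total release can fall with injury.

This sampling choice rests on limited rat evidence. We will therefore pilot initial, recirculated and final-flush fractions in all three conditions, and confirm the primary fraction only if it orders them correctly. Its hepatocyte share should rise with AST and fall with bile output and oxygen uptake. Any first effluent with few hepatocytes but high AST and potassium will be flagged as possible severe injury. Conclusions will concern groups, with no viability cutoff for individual organs.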